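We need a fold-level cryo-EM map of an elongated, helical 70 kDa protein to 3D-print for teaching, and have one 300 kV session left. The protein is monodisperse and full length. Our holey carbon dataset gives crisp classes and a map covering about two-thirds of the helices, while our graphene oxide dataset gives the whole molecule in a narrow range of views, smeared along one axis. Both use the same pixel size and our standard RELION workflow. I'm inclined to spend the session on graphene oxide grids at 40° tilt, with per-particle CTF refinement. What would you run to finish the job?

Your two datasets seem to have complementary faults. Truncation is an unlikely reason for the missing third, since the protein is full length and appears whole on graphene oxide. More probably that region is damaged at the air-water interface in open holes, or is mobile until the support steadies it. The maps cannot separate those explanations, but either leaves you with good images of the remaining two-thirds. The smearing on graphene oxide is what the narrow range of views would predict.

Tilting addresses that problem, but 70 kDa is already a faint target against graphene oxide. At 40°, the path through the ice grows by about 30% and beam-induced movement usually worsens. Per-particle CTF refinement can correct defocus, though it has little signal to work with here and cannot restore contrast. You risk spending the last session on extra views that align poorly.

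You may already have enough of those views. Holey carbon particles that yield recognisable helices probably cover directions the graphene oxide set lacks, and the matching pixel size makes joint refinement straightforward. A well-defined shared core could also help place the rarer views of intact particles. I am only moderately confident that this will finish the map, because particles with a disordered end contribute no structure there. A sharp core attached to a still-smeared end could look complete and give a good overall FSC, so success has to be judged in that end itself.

What matters, then, is whether any holey carbon particles still have that end. An average cannot exclude a complete minority, and routine cleaning may have discarded it. It took an experiment to show that such a minority can supply the views missing on graphene oxide, and that 2D sorting may recover it better than 3D classification. Support for this is limited, so you need to measure your own intact fraction.

Start from the uncleaned stack, take out the big classes of partial molecules, and run further rounds of 2D classification with more classes. Retain averages with clear helices and the whole length, however small their populations. Compare their orientations with the graphene oxide set, and refine the two together if they are complementary, judging success in the last third.

Should those views be too few, use the session for more untilted images of thin unsupported ice, dividing the particles needed by your intact yield per micrograph. Turn to a 30–35° tilt trial only if reclassification finds no new complete views.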